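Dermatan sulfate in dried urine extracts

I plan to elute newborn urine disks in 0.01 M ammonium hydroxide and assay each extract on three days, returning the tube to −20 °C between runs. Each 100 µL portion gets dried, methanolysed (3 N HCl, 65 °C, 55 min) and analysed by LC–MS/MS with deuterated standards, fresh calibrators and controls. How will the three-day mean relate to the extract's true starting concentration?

I'll begin with what the instrument sees. Methanolysis cuts dermatan sulfate into methylated, desulfated disaccharides, and the mass spectrometer measures one of these against its deuterated standard. The signal therefore depends on how many of the relevant sugar units enter each 100 µL portion, with little dependence on chain length or conformation.

Could repeated freezing and thawing remove those units? To lower the three-day mean by 10%, I would need to lose roughly 10% at each of the two intervening cycles. That seems far too much for a robust, highly soluble polysaccharide with no folded structure to lose. Dilute ammonia is mild at these temperatures, and even release from a peptide core or occasional chain breakage would leave nearly all the disaccharides available. Freezing can concentrate solutes locally or bring down urine salts, but this is a dilute extract, and complete thawing and mixing should restore a uniform sample.

I also wonder what else could give or hide the signal. Chondroitin sulfate yields a closely related, isomeric product, so the usual chromatographic separation matters. Urine salts and paper extractives can suppress ionisation, which the deuterated standard should largely correct. With no dermatan sulfate present, I would expect a normal internal standard peak and only a small background at the analyte's retention time. That background could matter near the quantification limit, but nothing here suggests it would dominate a measurable sample or grow between runs.

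I therefore expect the three-day mean to be close to the extract's true starting concentration, within ordinary assay error, with the daily values scattering around it and no meaningful downward trend. Fresh calibrators account for daily changes in response, and returning the tightly capped tube to −20 °C between runs is reasonable.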